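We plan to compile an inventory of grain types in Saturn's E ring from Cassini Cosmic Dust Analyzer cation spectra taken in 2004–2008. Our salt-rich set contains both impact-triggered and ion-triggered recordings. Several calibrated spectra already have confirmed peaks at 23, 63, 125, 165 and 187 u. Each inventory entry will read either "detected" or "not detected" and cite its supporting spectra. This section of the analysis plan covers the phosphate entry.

Enter phosphate-rich grains as detected, citing the spectra with confirmed peaks at 125, 165 and 187 u alongside 23 and 63 u.

Trigger mode matters when these grains are expressed as a share of the salt-rich class, because the recognized examples cluster in impact-triggered recordings and the share shifts with the denominator. Our inventory records only presence, which involves no denominator, and the identified spectra establish it. We will list their identifiers and peak assignments in the usual way and proceed to the next grain type.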